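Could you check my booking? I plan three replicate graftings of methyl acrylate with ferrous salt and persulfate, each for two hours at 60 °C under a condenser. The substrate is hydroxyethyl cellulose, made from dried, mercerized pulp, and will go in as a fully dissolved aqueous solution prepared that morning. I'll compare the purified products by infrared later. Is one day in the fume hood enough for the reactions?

The history of drying made me pause, since a solid that admits reagents poorly can appear much less reactive than it is. Dried, mercerized citrus fiber gives hardly any graft with your initiator when used at once, but grafts well after a day in water, probably because closed pores reopen.

For that problem to arise, there has to be a solid with an interior. Your polymer will be dissolved, with its chains already surrounded by the water that carries the reagents. None of the original pulp's pore structure remains to be reopened.

Book the single day. Make up the solution, divide it among three flasks, and add initiator and monomer as planned. Run the two-hour reactions side by side, and begin purification that afternoon.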